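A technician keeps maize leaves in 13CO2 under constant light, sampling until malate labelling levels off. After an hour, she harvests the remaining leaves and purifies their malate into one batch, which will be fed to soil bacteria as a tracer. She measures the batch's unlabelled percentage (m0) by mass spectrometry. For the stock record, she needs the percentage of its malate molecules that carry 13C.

**What would a hasty correction to "active malate" get wrong?** It would omit slowly labelled molecules, which the bacteria will also receive.

**When is that correction appropriate?** It applies when sizing the C4 cycle pool, because plateaus can include non-photosynthetic malate. Regress malate m0 on aspartate m0 over 0–20 s and subtract the intercept from 100. Evidence is mixed, so compare this with your own plateau estimate.

**What should she record?** She should record 100 minus the batch's m0, since every labelled molecule counts in a tracer stock.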